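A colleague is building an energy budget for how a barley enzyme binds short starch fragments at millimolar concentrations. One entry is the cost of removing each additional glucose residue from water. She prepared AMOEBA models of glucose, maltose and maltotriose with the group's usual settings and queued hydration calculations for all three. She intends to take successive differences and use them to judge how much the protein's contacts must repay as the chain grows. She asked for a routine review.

Taken straight from these runs, the cost of complete desolvation would probably be too small by about 3 kcal/mol per added residue. The usual settings reduce hydroxyl oxygen quadrupoles to 0.7, or even 0.6, following a correction tuned on small alcohols. That weakens each hydroxyl's hydrogen bonds. Every new residue brings three more hydroxyls, so taking differences does not cancel the error.

The decisive repair is to use full gas-phase oxygen quadrupoles. She should proceed in this order.

1. Derive the multipoles in Poltype2 with grid-based distributed multipole analysis. With another scheme, the expectations here need rechecking.
2. Hold the oxygen quadrupoles at 100%, with no added hydrogen scaling. Inspect the finished files against the unscaled values, and divide all components of any reduced quadrupole by the factor applied.
3. Find the free energies of turning off electrostatics in vacuum (A), electrostatics in water (B) and van der Waals interactions in water (C). Hydration is A − B − C, and desolvation is its negative.
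4. Repeat each calculation three times for error bars, because bootstrapping understates the scatter.
5. Combine the glucose anomers as 36% α and 64% β before comparing with the customary −25.5 kcal/mol.
6. Since low volatility makes that reference doubtful, test glucose's behavior too. She should see roughly 11 hydrogen bonds to water (donor–acceptor distance within 3.5 Å, angle above 145°), donor lifetimes around 8 ps, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg.

Her α1→4 torsions need a separate comparison with NMR estimates, because full quadrupoles leave them displaced. Better hydration also does not establish that the protein contacts are right. Her solutions are suitably dilute, but the benefit cannot be assumed above about 0.5 mol/kg, and diffusion in concentrated sugar gets worse. For any other sugar, she should try both 0.7 and 1.0 against independent data.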